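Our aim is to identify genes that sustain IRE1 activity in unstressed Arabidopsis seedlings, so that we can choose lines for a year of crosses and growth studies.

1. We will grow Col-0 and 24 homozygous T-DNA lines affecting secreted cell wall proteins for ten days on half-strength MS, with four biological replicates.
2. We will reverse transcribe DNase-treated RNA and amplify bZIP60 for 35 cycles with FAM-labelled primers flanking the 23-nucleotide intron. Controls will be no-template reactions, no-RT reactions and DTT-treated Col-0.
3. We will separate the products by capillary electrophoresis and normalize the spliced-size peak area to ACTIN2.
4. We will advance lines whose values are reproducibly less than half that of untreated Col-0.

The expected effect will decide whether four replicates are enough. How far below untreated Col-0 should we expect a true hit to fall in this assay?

The comparison depends on how much spliced bZIP60 untreated Col-0 contains, and I expect very little. IRE1 is largely quiet in unstressed seedlings, so nearly all the transcript should retain its intron. A true hit would have to lower a signal that may already be near the detection limit.

I wonder whether 35 cycles would rescue that signal, but the flanking primers amplify both forms together. The abundant unspliced product will drive the reaction towards its plateau, at which point the rare spliced product stops accumulating too. Further cycles then add little except opportunities for artefacts. ACTIN2 is also likely to have plateaued, making it a poor measure of input. Injecting more product would risk overloading the main peak while raising the background around the small one.

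Could size resolution be the problem? Capillary electrophoresis should separate 23 nucleotides easily, and denaturing conditions would remove heteroduplexes. DNase treatment and the no-RT reactions address genomic DNA, while the no-template reactions address contamination. However, neither blank contains abundant unspliced product, so neither shows how much signal that product leaves at the spliced position. DTT-treated Col-0 shows that I can detect a large increase, which tells me little about detecting a decrease.

If background made up more than half of the Col-0 peak, even complete loss of splicing would miss the cutoff. Conversely, erratic amplification of a few molecules could make an ordinary line look low. More replicates would reduce scatter, but could not widen the gap between Col-0 and background.

I therefore expect a true hit to fall little, if at all, measurably below Col-0 in this assay. I am fairly confident of that risk, but cannot justify a fold change or say that four replicates suffice.

Before screening, I would compare untreated Col-0 with an ire1a ire1b double mutant, using qPCR specific for the spliced junction. That gap estimates the largest drop any hit could show. I would screen with that assay, setting replication from its scatter, only if the double mutant falls clearly below half of Col-0.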